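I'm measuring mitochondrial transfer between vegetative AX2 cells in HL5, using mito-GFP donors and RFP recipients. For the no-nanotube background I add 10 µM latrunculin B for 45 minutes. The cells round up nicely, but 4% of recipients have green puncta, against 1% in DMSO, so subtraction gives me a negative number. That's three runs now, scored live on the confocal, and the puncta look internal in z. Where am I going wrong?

Latrunculin B can induce nanotubes in Dictyostelium, even in rounded cells, and they can contain mitochondria, so your 4% may be real transfer.

Use 50 µM cytochalasin D instead, keeping it present and matching DMSO. Check suppression in live membrane-stained z-stacks: expect tubes with latrunculin, but essentially none with cytochalasin or both. Then subtract cytochalasin from DMSO. Call this cytochalasin-sensitive transfer, since engulfment also drops and the route is uncertain until you film mitochondria crossing.

Rounded cells also clump, bleb or lyse, and fragments between cells can look internal. After washout, recipients can eat that debris. Score treated recipients alone: green puncta mean autofluorescence, probably endosomal HL5, which low-fluorescence medium reduces. If they're clean, give recipients supernatant from treated donors, with the same drug exposure and washes. Puncta then implicate shed material. A membrane-impermeant surface stain helps separate inside from outside.

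Also include untreated cells mixed immediately before imaging, plus donors across a 0.4 µm insert, which also blocks large debris. Score blind and report latrunculin separately, without subtracting.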